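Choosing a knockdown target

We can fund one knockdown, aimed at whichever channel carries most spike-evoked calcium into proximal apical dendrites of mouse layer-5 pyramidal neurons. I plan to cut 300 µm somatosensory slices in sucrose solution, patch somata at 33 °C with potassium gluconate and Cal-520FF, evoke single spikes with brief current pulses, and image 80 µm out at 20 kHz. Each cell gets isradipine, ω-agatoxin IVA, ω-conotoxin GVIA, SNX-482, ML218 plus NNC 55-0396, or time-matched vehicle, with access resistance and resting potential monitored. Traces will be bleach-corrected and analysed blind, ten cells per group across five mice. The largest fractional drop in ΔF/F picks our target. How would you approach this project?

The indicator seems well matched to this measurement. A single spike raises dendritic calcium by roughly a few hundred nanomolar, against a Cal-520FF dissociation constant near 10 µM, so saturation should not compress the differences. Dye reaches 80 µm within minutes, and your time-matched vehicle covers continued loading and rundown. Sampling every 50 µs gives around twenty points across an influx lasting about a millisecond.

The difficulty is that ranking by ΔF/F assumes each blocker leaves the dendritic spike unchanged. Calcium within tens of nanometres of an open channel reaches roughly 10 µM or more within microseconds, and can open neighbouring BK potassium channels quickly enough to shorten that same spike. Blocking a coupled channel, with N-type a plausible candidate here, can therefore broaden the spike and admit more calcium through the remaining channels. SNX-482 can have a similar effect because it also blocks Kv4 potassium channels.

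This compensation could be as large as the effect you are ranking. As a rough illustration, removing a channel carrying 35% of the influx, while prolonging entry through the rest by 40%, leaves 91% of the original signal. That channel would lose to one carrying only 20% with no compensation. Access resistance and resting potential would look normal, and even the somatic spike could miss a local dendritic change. Could the calcium traces themselves tell us whether the spike changed? Broadening might appear as late influx, but the error can also run the other way. If a treatment such as the T-type pair lowers the dendritic spike, fewer channels of every type open. Both early influx and peak ΔF/F would fall, just as if a major carrier had been blocked. We need the local voltage to tell these apart, and since such effects vary between labs and preparations, we need it in your cells.

I would make two additions before ranking. First, image the spike with a voltage dye at 80 µm and 20 kHz, comparing height and width before and after each blocker in eight to ten separate cells. Second, wherever calcium rises or the spike widens, retest with BK already blocked by 1 µM iberiotoxin, remembering that this describes a broadened spike. Count a drop as a channel's approximate share only where the local spike is unchanged. A drug that shrinks it leaves that share unresolved and should not pick your knockdown.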